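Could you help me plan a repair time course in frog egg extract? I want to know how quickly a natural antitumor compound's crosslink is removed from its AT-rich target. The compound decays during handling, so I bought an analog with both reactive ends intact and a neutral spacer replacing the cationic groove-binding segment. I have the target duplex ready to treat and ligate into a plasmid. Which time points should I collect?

First establish that your insert gets crosslinked. The missing cation may have both favored AT pairs and excluded GC pairs, so the analog could prefer GC sites and barely touch yours. Evidence for such reversals is limited, so check directly.

Treat matched AT-centered and GC-centered duplexes with each compound, below saturation and in the same buffer. On denaturing gels, rank crosslinked signal over total signal within each compound, then map the reacting bases. Schedule repair sampling only if rankings and positions agree. Otherwise, you might be following mostly undamaged plasmid.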